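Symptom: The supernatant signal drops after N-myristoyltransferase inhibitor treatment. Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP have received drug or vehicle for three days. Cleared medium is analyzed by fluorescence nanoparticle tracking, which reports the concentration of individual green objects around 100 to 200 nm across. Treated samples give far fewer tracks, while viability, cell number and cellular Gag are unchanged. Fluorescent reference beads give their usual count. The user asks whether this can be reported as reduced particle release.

Yes, the usual reading applies, subject to routine counting checks.

Supernatant measurements mislead after this treatment when they add soluble Gag to particle-associated Gag, as p24 ELISA and bulk fluorescence do. Unassembled Gag can apparently escape from cells and raise the total while particle release falls, so those assays need a separate pellet measurement. This instrument counts individual particle-sized objects. Soluble Gag–GFP molecules are too small and dim to register as such tracks, so the readout already excludes them and no sucrose spin is needed.

Use the same camera and detection settings for both conditions, and confirm that counts lie within the working range. Subtract the background from Gag-free medium, correct for dilution, and divide the treated concentration by matched vehicle. Report an upper bound if the treated count is indistinguishable from background. Repeat with independent cultures to estimate the uncertainty.

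With the beads counting normally and cell number, viability and cellular Gag steady, report the result as reduced release of Gag–GFP particles.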